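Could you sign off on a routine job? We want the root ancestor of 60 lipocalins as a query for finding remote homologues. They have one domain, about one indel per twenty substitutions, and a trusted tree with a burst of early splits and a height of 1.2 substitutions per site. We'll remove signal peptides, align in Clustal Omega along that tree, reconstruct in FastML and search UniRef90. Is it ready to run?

Your search will use a single node, while your alignment settings look chosen to be good for the family as a whole. Those aims can diverge. An approximate method given better information may improve most of its output and still do worse on the piece you need.

Here the better information is your phylogeny, and the piece you need is the root. In divergent, indel-rich families with crowded early splits, giving Clustal Omega the correct guide tree improves most ancestors but considerably worsens the deepest. PAGAN does the same. Nobody knows why, and the evidence comes from simulations, but your family fits the conditions. You risk searching with a degraded query and reading missed hits as absent relatives.

So change the alignment before you launch. Use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which recovers such roots better than the phylogeny-aware programs do. Make a second alignment in PRANK and do give that one your tree, since it benefits throughout. If your pipeline is tied to Clustal Omega, let it build its own guide.

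Run FastML on each untrimmed alignment with the trusted tree, marginal reconstruction and likelihood-based indel inference. Distrust any root much longer than the living lipocalins, and mark positions where the two roots disagree as uncertain before searching with both.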